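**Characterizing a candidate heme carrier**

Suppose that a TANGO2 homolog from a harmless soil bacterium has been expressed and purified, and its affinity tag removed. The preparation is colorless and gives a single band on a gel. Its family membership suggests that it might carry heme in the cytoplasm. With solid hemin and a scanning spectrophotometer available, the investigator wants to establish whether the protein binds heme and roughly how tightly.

The customary test is to add hemin in plain buffer and scan within the hour, but this risks a false negative. Hemin contains ferric iron, and a TANGO2-family protein may require more than four hours to yield a Soret peak with it. Dithiothreitol (DTT) can make the peak both earlier and larger. Time and redox conditions must therefore be settled before concentration is varied.

1. Dilute the protein to 10 µM in 50 mM Tris-HCl, pH 7.9, containing 150 mM NaCl. Avoid His-tagged material, whose tag can coordinate heme.
2. Prepare parallel reactions with and without 5 mM fresh DTT. Start them with 10 µM hemin from a new DMSO stock.
3. Start hemin-only and protein-only controls for each condition at the same moment. Their ages must match because DTT can alter heme in aerated solution.
4. Hold all tubes in darkness at 20 °C. Collect spectra from 300 to 600 nm at once, at 30 minutes, and hourly for six hours.
5. Correct every spectrum for buffer, then subtract both controls from the corresponding mixture. Plot the signal near 412 nm against time and locate its plateau.
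6. Incubate separate tubes containing protein and 0–30 µM hemin for that long under the better condition. Saturation near 10 µM suggests one site.
7. Fit ΔA = ΔAmax × [S − √(S² − 4PH)]/(2P), where ΔA is corrected absorbance, P is total protein, H is total heme, and S = P + H + Kd. Report Kd as apparent.
8. Treat a nonbinding protein or folded binding-site mutant identically, and seek confirmation by tryptophan quenching corrected for heme's absorbance.

These timings rest on narrow evidence, so each homolog needs its own time course. A response to DTT does not prove a preference for ferrous heme, since DTT may also reduce cysteines or coordinate iron. Use dithionite anaerobically if DTT fails or oxidation state matters. Finally, such slow binding does not by itself demonstrate transport in cells.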